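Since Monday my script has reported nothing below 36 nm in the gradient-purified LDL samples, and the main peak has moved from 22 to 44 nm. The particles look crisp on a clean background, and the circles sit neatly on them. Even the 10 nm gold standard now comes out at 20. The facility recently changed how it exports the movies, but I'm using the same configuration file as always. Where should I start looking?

Start with the pixel size in your configuration file, which is almost certainly twice the true value for the new exports. Both LDL and gold have doubled, and the circles fit, so the samples and detection are fine. Your 36 nm lower limit is simply the old 18 nm edge of the distribution, doubled.

The likeliest change is that the facility now exports super-resolution or unbinned movies where it previously binned by two. Each particle then spans twice as many pixels, and your script multiplies by the old pixel size. Less likely, the script reads the pixel size from a header that is now wrong, or applies a binning correction that no longer fits.

- Compare the dimensions of an old and a new movie, using IMOD's header command, for example. On a K3, a change from 5760 × 4092 to 11520 × 8184 would settle it. Check the motion-corrected micrographs too, since those are probably what you measure.
- If the dimensions doubled, either halve the configured pixel size or bin by two during motion correction, but don't do both. I'd bin, because it keeps any radii, filters and box sizes defined in pixels valid.
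- If the movies are now EER, check the rendering setting, since 8K instead of 4K gives the same factor of two.
- If the dimensions are unchanged, print the pixel size the script actually uses, and ask the facility for the calibrated value and whether magnification or cropping changed.

Then rerun the gold and one LDL dataset, expecting about 10 and 22 nm. Halving the existing diameters gives you a good provisional answer, but reprocess everything since Monday, because size filters may have excluded larger particles. Redo any CTF estimation that used the wrong pixel size as well.

To catch this in future, have the script log image dimensions and pixel size, and stop if either differs from what the configuration expects.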